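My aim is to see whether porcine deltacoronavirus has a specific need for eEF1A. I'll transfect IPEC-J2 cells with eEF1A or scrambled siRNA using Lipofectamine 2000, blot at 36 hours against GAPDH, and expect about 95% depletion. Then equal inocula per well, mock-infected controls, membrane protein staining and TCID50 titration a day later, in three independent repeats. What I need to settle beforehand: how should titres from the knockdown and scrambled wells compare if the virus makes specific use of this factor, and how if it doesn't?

Follow an infectious particle back to its source. The incoming genome must first be translated to make replicase, then subgenomic RNAs must be translated to make structural proteins, including the membrane protein you stain. Every elongation cycle needs eEF1A to deliver aminoacyl-tRNA, as does synthesis of the host proteins supporting assembly and release. Your titre therefore combines any special viral use of eEF1A with its ordinary job.

Could the remainder cover that job? eEF1A is abundant, so modest depletion may be tolerated, but removing 95% is likely to make it limiting. Even a partial slowdown compounds through replicase production and successive infection rounds. The GAPDH blot won't reveal this, because GAPDH is long-lived and loading equal protein conceals reduced output per well.

Cell loss adds to the problem. By harvest, about 60 hours after transfection, knockdown wells will probably contain fewer, less healthy cells, so equal inocula also mean unequal multiplicities. Cell number alone would have to fall tenfold to explain a log drop, but surviving cells can look viable while translating poorly. Neither scrambled siRNA nor mock infection separates this from a specific requirement.

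Expect lower titres and weaker staining after knockdown in both cases, with no predictable difference in size that distinguishes them. To test specificity, titrate the siRNA to a level that preserves cell counts and puromycin incorporation, and run an unrelated virus alongside. A selective deltacoronavirus drop under those conditions, reversed by siRNA-resistant eEF1A, would support a specific need.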